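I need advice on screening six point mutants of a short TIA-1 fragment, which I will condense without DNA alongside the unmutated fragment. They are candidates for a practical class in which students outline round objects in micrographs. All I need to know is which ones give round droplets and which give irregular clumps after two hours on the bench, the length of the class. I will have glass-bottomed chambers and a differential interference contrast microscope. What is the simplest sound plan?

Use the light microscope and score the shapes you see. It measures exactly the property that your class depends on.

Appearance becomes a poor guide when it is used to decide whether amyloid has formed. Condensates of full-length TIA-1 with single-stranded DNA look unchanged while the sample makes fibrils, and droplets of a short fragment can stay round with fibrils inside. That question calls for bulk thioflavin T fluorescence and electron microscopy. Your outcome is shape itself, however, and a round droplet serves your students whatever it contains.

1. Prepare all seven proteins at the same concentration, in the buffer and at the temperature the class will use. Mix them in the same way so that handling does not account for differences.
2. Load identical chambers and cover them to limit evaporation. Stagger the starts so that every sample is photographed at the same age.
3. Image each one just after mixing and again at two hours. Keep the objective, illumination and exposure fixed, and avoid saturation.
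4. Choose fields by a preset pattern. Look at the glass surface as well as the liquid above it, because both droplets and clumps can settle.
5. Write down what counts as a round droplet and what counts as an irregular clump, with a reference picture for each. Then hide the sample names and classify the objects. Record empty fields too.
6. For each sample, divide the number of clumps by the total number of objects scored. Repeat with independent preparations, and compare each mutant with the unmutated fragment.
7. Record the results as descriptions of shape, with representative images. Words such as "fibril-free" would claim something you have not measured.

No fibril assay is needed for this choice. Give the class the proteins that reliably show round droplets at both times.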